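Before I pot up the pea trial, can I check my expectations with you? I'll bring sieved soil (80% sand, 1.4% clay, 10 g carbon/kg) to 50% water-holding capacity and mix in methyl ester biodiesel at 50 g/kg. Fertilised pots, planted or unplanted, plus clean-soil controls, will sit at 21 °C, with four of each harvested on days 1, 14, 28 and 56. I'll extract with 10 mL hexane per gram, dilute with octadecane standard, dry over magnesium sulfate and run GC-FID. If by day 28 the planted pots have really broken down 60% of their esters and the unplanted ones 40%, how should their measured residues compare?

Let's start with the mass balance. From 50 g/kg, breaking down 60% leaves 20 g/kg in the planted pots, and breaking down 40% leaves 30 g/kg in the unplanted ones. At 10 mL of hexane per gram, we get roughly 2 and 3 mg/mL before dilution, which is ample for GC-FID.

Could enough ester stay stuck to the soil to pass for degradation? We have mostly sand, almost no clay and only 10 g of native carbon per kilogram, so even the remaining fuel outweighs that carbon two or three times. Most of it should sit as oily films and droplets, which dissolve readily in this excess of hexane. Moisture can hinder contact, so we need to disperse the soil well, but a shared proportional loss would leave our ratio unchanged. To erase the difference, recovery from unplanted soil would have to fall to two thirds of that from planted soil. Even an error of five percentage points requires holding back 2.5 g/kg. A small retained fraction is plausible, but one large enough to upset this comparison is unlikely, and the day 1 pots show our starting recovery.

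Could the peas add material that we would count as fuel? Roots and microbes contribute lipids, but these are mostly not methyl esters, and we have no methylation step to convert them. Their amounts should also be tiny beside a 10 g/kg gap, and the clean-soil controls give us the background.

We should therefore expect the measured residues to track the real ones: about 20 g/kg in planted pots and 30 g/kg in unplanted pots on a consistent dry-soil basis, perhaps both slightly lower through incomplete recovery. That is about 40% and 60% of the day 1 values, with the planted pots holding roughly two thirds as much ester as the unplanted ones.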